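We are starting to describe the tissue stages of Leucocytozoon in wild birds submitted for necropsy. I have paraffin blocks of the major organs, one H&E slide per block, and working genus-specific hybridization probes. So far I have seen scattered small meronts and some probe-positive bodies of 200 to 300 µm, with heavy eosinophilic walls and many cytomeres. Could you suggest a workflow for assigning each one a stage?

Spend most of your effort identifying those walls. A blood vessel stuffed with ordinary meronts can match a megalomeront in size and appearance, and your probe will label both.

1. Prepare consecutive 2 µm sections for H&E, hybridization and alpha-smooth muscle actin. Search extra levels for a central body, the hugely enlarged host nucleus.
2. Retrieve in pH 6 citrate at 97 °C for 20 minutes, then apply actin clone 1A4 at 1:500 for 30 minutes. Adjust the dilution against normal vessels on the slide.
3. Check whether labeling around the wall coincides with flat to cuboidal lining cells, erythrocytes inside an unbroken wall, and branches or capillary connections. No single finding is sufficient.
4. Record an intravascular meront cluster when actin and anatomy agree, and a megalomeront when one enlarged cell with a central body holds the parasite. Leave other large structures unstaged.

The central body rule does not cover Haemoproteus or Leucocytozoon caulleryi in chickens. The accuracy of this scheme is also unknown, so confirm each call across several sections.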